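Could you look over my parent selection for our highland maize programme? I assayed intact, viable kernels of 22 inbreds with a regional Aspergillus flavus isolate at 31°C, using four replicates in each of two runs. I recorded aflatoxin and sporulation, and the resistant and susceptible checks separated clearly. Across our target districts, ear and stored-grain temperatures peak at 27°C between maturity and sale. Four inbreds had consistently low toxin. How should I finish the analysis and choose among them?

The natural first move is to rank the inbreds on the results you already have, and here that is sound. Such a ranking can mislead when grain faces temperatures around 35°C, because heat can weaken kernel resistance while the fungus keeps making toxin. Breeders for those regions need an additional hot screen. Your grain peaks at 27°C, so you can proceed with the 31°C data.

Analyse log-transformed aflatoxin by inbred, with run as a block, and compare the means with their confidence intervals. Your checks show that the assay distinguishes resistance. Examine sporulation separately, since low toxin does not guarantee few spores, and prefer inbreds that do well on both. Where the four cannot be told apart, let agronomic merit decide.

Before crossing, assay a separate sample of each with a shallow cut over the embryo, because an advantage in sound kernels may be lost in damaged grain. Then advance the best, and use field trials to establish whether they also resist contamination before harvest.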